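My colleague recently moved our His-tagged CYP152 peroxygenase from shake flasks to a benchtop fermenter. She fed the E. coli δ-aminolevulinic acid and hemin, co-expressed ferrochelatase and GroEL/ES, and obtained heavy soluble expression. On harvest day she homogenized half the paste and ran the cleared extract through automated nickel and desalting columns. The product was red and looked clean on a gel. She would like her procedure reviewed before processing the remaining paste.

The main change I recommend is an overnight hemin incubation between the homogenizer and the columns. Strongly expressed CYP152 can be roughly half apoprotein even with all those culture aids. Both forms bind nickel and run together on a gel, and a partly loaded pool still looks red.

Clarify the next extract, add polyethylenimine to 0.1% (v/v), and spin out the nucleic acids. Measure total protein in the supernatant and add 0.02 mg hemin for each milligram. Thus, 300 mL at 25 mg/mL takes 150 mg. Hold it for 16 hours, preferably cold, dark and gently stirred. Centrifuge again, then run the nickel and desalting program, which also clears surplus hemin.

Much of the empty protein can still accept heme, so expect about 75% occupancy and half again as much holoenzyme. Repeating the treatment after purification is unlikely to help.

Support for this dose comes from few enzymes. She should purify a small untreated portion too, comparing total activity and the molar ratio of pyridine hemochromagen heme to enzyme.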